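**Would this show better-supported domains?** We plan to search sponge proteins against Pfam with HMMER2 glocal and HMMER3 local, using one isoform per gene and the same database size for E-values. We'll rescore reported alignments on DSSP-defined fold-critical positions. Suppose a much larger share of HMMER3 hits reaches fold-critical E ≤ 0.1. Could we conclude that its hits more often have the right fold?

**Best answer:** Unequal database sizes are the obvious suspect in E-value comparisons, but you've matched them.

Look instead at your denominators, each of which is whatever a program chose to report. A pool preselected for high scores tends to pass a related test more often, whether or not its members are correct. HMMER3's pool consists of filtered fragments, while HMMER2's includes plenty of weak full-length alignments. This probably contributes to a gap among wrong-superfamily hits alone: around 80% pass 0.1 with HMMER3, and around half with HMMER2. You could be crediting HMMER3 for more convincing errors.

So that conclusion wouldn't follow. HMMER3 needs its own cutoff, typically 100 to 1,000 times lower. Search sequences of known superfamily with both programs, rescore, and find where 10% of each one's reported wrong hits pass. Start looking near 3.5e-4 for HMMER2 and 1e-6 for HMMER3. Then compare sensitivity and false-hit counts on held-out superfamilies at those separate cutoffs.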